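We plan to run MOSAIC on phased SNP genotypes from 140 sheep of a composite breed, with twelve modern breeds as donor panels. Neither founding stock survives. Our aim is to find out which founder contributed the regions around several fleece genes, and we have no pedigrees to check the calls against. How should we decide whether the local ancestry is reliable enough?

Most people would first look for high Fst between the inferred founders. In real human MOSAIC fits, however, that number is essentially uncorrelated with expected accuracy. Rst, which measures how differently the panels relate to the two sources, tracks it modestly. Its advantage is unproven in sheep, so start with it and check by simulation.

Assign segments to their likeliest ancestry to rebuild partial founder genomes a and b. Estimate Weir–Cockerham Fst, written F, between them and from each to every breed p. Rst is the mean over your twelve breeds of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

From haploid ancestry probabilities X at G positions, calculate expected accuracy as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaged over ancestries. It will be optimistic.

Then simulate your fitted event from two stand-in founders, withhold them from the donors, and see whether Rst and true accuracy fall together as you remove their closest relatives. Proceed to the fleece genes if Rst, expected accuracy and the simulation support the calls.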